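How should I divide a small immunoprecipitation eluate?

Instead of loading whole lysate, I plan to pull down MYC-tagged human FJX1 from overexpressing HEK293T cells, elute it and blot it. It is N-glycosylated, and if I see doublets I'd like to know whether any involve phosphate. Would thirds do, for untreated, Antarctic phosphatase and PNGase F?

One FJX1 doublet from these cells survives each of those enzymes alone and collapses when given both, so thirds could lead you to dismiss phosphate wrongly. Use quarters, treating the extra portion with PNGase F first and phosphatase second. Give all four the same denaturation, buffers and protease inhibitors.

Another pair merges with PNGase F alone, so follow each separately. Load the double digest next to the PNGase F sample on a gel that resolves the deglycosylated forms, and take the pair that merges only there as your phosphorylation candidate.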